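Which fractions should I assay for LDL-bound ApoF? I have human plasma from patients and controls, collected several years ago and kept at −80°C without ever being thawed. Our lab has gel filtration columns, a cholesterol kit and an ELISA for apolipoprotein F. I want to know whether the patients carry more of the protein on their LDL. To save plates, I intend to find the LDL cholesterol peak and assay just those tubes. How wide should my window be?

Best answer: Those tubes alone would probably tell you that neither group has much ApoF on LDL, even if the groups differed when the blood was drawn. ApoF slowly comes off LDL at −80°C, with or without thawing. After years, most of it runs as a separate peak at about 96 kDa, and you need to count that peak too.

1. Measure plasma lipids, then pass the plasma through a 0.45 µm filter. The order matters because filtering can remove up to half the triglyceride.
2. Load 250–500 µL onto two Superose 6 columns in series and collect 1 mL fractions.
3. Find LDL by cholesterol and the 96 kDa position with size standards.
4. Run the ELISA on every tube from ahead of LDL to beyond albumin.
5. Split the ApoF profile at its valleys into LDL, 470 kDa and 96 kDa peaks. Within each, add up concentration times fraction volume.
6. Calculate **original LDL-bound ApoF = LDL peak + 96 kDa peak**, and divide by the plasma volume loaded. Leave out the 470 kDa peak. That pool is HDL-associated and appears stable, which is why the new peak is attributed to LDL.
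7. For a per-particle value, divide the summed ApoF by the apoB in the whole LDL peak, both in moles.
8. Compare all three peaks with unfractionated plasma. You should lose less than about 10% of the ApoF.

Match patients and controls for storage time, and call the result a reconstruction. The evidence is limited and comes from one laboratory, so trust group comparisons more than individual values. If you can, run a fresh sample, which should have no 96 kDa peak. Don't rely on a quick freeze-thaw test, because the profile survives several cycles and will look deceptively stable.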